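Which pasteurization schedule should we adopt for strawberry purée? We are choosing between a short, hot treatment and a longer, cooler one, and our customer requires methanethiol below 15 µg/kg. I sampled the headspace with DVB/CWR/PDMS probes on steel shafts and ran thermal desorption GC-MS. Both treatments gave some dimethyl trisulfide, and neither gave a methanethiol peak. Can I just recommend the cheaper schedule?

You cannot choose yet, because both products could exceed that specification. Probes built on steel can overlook methanethiol far above your limit, even with carbon in the coating. Ranking by trisulfide is also unsafe, since some may arise during sampling, though that mechanism is unconfirmed.

Retest with two samplers sharing each vial: an SPME thin film and a single glass-jacketed PDMS stir bar. Weigh 3 g into a 20 mL vial, add internal standard, and seal it with the conditioned devices suspended clear of the purée. Leave it still at 40 °C for 150 minutes. Desorb the two together, splitless, at 240 °C, refocusing on cold Tenax TA.

Not every lab sees the same behaviour, so try both setups on purée spiked solely with methanethiol at 10 µg/kg. Look for a clear thiol peak and unchanged polysulfides.

Build your curve in strawberry and calculate the quantitation limit as ten times the standard deviation of the lowest standard's response, divided by the slope. Once that sits comfortably below 15 µg/kg, pick the cheapest schedule that passes.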